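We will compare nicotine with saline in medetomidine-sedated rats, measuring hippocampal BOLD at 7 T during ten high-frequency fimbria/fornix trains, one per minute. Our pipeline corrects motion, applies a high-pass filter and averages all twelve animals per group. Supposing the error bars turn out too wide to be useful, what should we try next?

Look at what goes into the mean. Identically handled subjects can settle into distinct states, and pooling then turns the distance between those states into apparent noise.

With your stimulation, only about half of rats show a prolonged first hippocampal response, probably reflecting afterdischarges. They also respond more strongly many trains later, so the spread could bury a nicotine effect even if you discarded train one.

Try sorting sessions before averaging. Go back to data without the high-pass filter, which can remove sustained elevations. Blind to treatment, look for prompt and slow clusters in recovery from the first train, and label each session accordingly. Then compare nicotine with saline within a class, using one mean of trains five to ten per rat. The spread should shrink. Show the counts and pooled comparison alongside, in case nicotine affects class membership.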